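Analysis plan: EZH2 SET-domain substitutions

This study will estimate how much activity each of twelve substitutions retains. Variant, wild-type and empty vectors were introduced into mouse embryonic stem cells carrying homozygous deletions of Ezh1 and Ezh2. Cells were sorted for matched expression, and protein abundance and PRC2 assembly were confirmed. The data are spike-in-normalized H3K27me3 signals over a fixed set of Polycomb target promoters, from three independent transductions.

Empty vector will define 0%. A catalytically dead rescue is needed as the zero when EZH1 can compensate in unrescued cells and then recede on rescue, leaving the arms with unequal backgrounds. These cells have no EZH1, so that difference cannot arise.

Within each transduction, we will calculate activity (%) = 100 × (S_variant − S_empty)/(S_WT − S_empty), where S is the normalized promoter signal. We will report each variant's three values and their mean, together with its expression and assembly results. No additional baseline arm is required.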